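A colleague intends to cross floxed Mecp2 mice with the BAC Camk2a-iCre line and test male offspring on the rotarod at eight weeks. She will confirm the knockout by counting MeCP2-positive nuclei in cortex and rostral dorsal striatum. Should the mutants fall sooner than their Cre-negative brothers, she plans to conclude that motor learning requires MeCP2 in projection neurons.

The comparison can reveal a motor phenotype, but it cannot pin that phenotype on projection neurons. This line also recombines in roughly 80% of striatal cholinergic interneurons, which express MeCP2. Because they account for less than 2% of striatal neurons, their loss of protein would be buried in her overall count.

The most useful change is to label MeCP2 and choline acetyltransferase (ChAT) together in matched sections from mutants and brothers. She should record the density of each marker separately and score MeCP2 within ChAT cells. A normal density of ChAT cells with mostly unstained nuclei means the interneurons survived and lost the protein.

Cortical viral Cre or ChAT-Cre would be a first approach to separating the contributions. However, ChAT-Cre also reaches over 90% of basal forebrain cholinergic neurons, and these express MeCP2 too. A claim about striatal interneurons would therefore need a manipulation confined to the striatum, or a local rescue.

She should proceed with the cross, add the double stain, and reserve the projection neuron claim until she has a more selective test.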